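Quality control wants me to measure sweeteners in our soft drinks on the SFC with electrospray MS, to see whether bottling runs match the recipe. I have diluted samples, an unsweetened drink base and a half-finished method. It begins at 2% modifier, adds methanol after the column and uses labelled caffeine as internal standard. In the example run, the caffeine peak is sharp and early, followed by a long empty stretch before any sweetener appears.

Nothing I need to quantify uses that empty stretch, so the low start serves only the caffeine, and it may be doing harm. When the eluent is mostly CO2, the electrospray can come in pulses despite the added methanol. A peak can arrive exactly on time and still have an unreliable area. If the standard reads a fifth low in one injection, every sweetener reads a quarter high, and I could reject a good batch.

More generally, independent errors give RSD(ratio) ≈ √(RSD(sweetener)² + RSD(standard)²), with RSD meaning relative standard deviation. My priority is to move the start up to just below what the sweeteners require.

Here is my order of work.

1. I run the sweetener mix out to 50% modifier, trying hybrid-silica diol at 40 °C with methanol containing 20 mM ammonium formate, and make sure every target is detected.
2. I work out the percentage that actually elutes the first one, remembering that the column lags the pump by the gradient delay.
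3. I put the start a few points short of it, so 16% would mean starting around 12%.
4. I spike the drink base and inject it about six times from each start, old and new. I compare RSDs of the caffeine area alone, the sweetener areas alone and their ratios. Noise only at the early end suggests pulsing, the more so if caffeine's UV area stays constant.
5. I confirm that the first sweeteners still separate and caffeine stays out of the solvent front. If it is unretained, or normalising adds scatter, I move to a standard within the sweetener window, such as deuterated sucralose. Ordinary sucralose will not do because it is an ingredient.

The higher start has had little testing, and our hardware may not have this weakness, so my own replicates decide. I would not use it if the sweeteners needed low modifier to separate.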